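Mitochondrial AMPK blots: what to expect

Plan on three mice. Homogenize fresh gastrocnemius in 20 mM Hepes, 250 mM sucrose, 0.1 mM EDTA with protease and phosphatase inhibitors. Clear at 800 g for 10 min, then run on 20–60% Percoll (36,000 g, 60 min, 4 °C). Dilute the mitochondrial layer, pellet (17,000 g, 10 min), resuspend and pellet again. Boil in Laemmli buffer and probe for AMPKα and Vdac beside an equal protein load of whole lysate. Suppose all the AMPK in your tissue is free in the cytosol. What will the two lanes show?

Equal protein loading means the mitochondrial lane represents much more starting muscle than the lysate lane, so the question is whether that concentration also magnifies cytosolic carryover. The AMPK signal depends on the share of loaded protein that is still cytosolic. Free AMPK barely sediments in an hour at 36,000 g and stays near the loading zone while mitochondria band in the Percoll. Each subsequent pelleting then removes, roughly, 90% or more of the remaining soluble protein. Even if 5% of the cytosol accompanied the band, only about 0.05% would survive. Against a mitochondrial yield of roughly 1% of lysate protein, that gives around 5% of the lysate signal, and a cleanly collected band would give much less.

Cytosol trapped in fibre fragments or resealed vesicles could escape washing. However, the clearing spin removes large fragments, and vesicles enclose little volume and mostly band at lower density, so this contribution should also be small.

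The whole lysate should therefore show a clear AMPKα band near 62 kDa and a modest Vdac band near 32 kDa. The mitochondrial lane should show much stronger Vdac and no AMPKα, or at most a faint trace on long exposure.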